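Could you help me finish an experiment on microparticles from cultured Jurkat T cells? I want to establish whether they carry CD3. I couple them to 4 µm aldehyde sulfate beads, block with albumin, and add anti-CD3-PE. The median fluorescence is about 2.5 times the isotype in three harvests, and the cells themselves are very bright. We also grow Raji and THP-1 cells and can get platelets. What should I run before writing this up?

Your priority is to put that anti-CD3 on Raji and THP-1 microparticles. Particles lacking CD3 can retain it more strongly than the isotype, and neither repeat harvests nor bright parent cells exclude this.

1. Verify that both lines lack CD3. Make several serum-free particle preparations from each, exactly as for Jurkat. Use CD41 on platelet microparticles as your positive control.

2. Filter and titrate the antibody. Apply the same clone, PE conjugate and concentration to equal amounts of every preparation.

3. Test each antibody on blocked beads without particles, since blocking succeeds in some labs and fails in others. Glycine plus 5% bovine serum albumin is worth trying. A clean result here clears only the latex.

4. If bead background remains, try reversing the order. Stain about 15 µg of particle protein in 100 µl for 15 minutes, then wash at 20,000 × g for one hour. Resuspend in 1 ml, add 1 µl of beads, leave overnight at 4°C, and wash at 300 × g.

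5. Carry the negative particles and an antibody-only sample through whichever order you use. Neither order is proven better, and pre-staining can still give false positives. Harder spins can retain antibody aggregates, and these controls will help show whether yours does.

6. If you also run particles without beads, analyse annexin V-positive and annexin V-negative events separately. Lysis with 0.05% Triton supports their being vesicles but cannot validate the staining.

7. Subtract the negative particle median from the Jurkat median. Claim CD3 only if the difference is consistently larger than the variation among negative preparations, and confirm a weak or central result by immunogold electron microscopy.

If all three lines shift similarly, write "no specific CD3 staining was detected", which leaves room for amounts below detection. Few markers have been cross-checked on beads, so repeat these controls for any antibody you add.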